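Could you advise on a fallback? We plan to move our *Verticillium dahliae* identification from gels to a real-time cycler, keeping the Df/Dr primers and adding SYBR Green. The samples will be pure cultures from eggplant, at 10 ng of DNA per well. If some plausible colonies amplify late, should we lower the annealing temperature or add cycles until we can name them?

Both adjustments leave one signal in charge of the name. Signals earn a reputation for specificity against a limited set of alternatives, and relatives outside that set may produce them too. Hearing researchers meet this with a "neuron-specific" promoter that can also drive expression in the gerbil ear's sensory hair cells, possibly because of high local dose.

Your amplification curve is that kind of signal, and other fungi from eggplant are the possible extra responders. A late curve might mean poor DNA or a different species. More permissive cycling could increase wrong names, and even early curves aren't guaranteed.

In conventional PCR, Df/Dr can give the expected 490 bp product from *Gibellulopsis nigrescens*, which also looks much like your target. The cause isn't established, so I can only suspect the same in your format. Running known *G. nigrescens* DNA should show whether it carries over.

Your next step is to sequence ITS with ITS1/ITS4 from every culture you want to name, early or late. Build a tree with authenticated *Verticillium* and *Gibellulopsis* sequences, since top database hits can mislead, and rule out *V. longisporum* with A1f/A1r. Until then, call every positive presumptive.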